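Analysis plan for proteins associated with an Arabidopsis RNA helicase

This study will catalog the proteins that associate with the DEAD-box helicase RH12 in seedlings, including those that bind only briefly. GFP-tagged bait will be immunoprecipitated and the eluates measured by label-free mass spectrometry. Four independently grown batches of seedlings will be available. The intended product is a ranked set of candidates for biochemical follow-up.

**Bait.** We will use wild-type RH12. A motif II E→Q mutant is the obvious way to hold transient partners, but its effect differs between helicases. It traps Vasa with Siwi, yet reduces the Ago3 recovered with DDX43 when no ATP is added. Because the DDX43 mutant still clamps RNA with ATP, clamping would not qualify an RH12 mutant as bait.

**Extraction.** Each batch will be ground frozen and divided into three. All portions will receive 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. The starting condition will contain 1 mM EDTA and no magnesium or ATP. The second will contain 5 mM magnesium acetate, and the third will contain that magnesium plus ATP.

**Rationale.** Substituting EDTA for magnesium increases recovery of wild-type Vasa–Siwi and DDX43–Ago3 in one silkworm cell line. Whether RH12 shares that benefit remains to be seen. The ATP condition is included because human UAP56 and URH49 require nucleotide to recover ALYREF, while ATP removes several other URH49 partners. Any single buffer could therefore miss part of the catalog.

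**Capture.** Cleared extracts will be bound to anti-GFP beads for one hour at 4°C and washed three times in their own buffer. Seedlings expressing GFP alone will be processed in every condition.

**Scoring.** We will test each protein's enrichment against the control from the same buffer, accounting for batch and correcting for multiple testing. Enriched proteins will be ranked within each condition by this ratio:

Recovery = (protein intensity with bait − protein intensity in control) / recovered RH12 intensity.

**Interpretation.** Undetected proteins will not be classed as noninteractors. Since a hit can simply occupy the same RNA as RH12, claims of direct binding will require purified proteins. We will advance candidates enriched in any of the three conditions and follow each up in the buffer that recovered it best.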